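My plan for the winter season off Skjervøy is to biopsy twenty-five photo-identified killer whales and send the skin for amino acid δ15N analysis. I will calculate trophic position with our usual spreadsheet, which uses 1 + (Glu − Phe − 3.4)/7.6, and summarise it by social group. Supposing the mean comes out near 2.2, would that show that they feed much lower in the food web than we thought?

Before interpreting anything, test the calculation on whales whose diets you know. An animal living on herring, at level 3, belongs near 4. Your spreadsheet's equation comes out about two levels too low in Norwegian killer whale skin, so 2.2 would be no evidence of unusual feeding.

Request proline values and add a column for 1 + (Pro − Phe − 3.1)/4.5. Expect group means within about half a level of diet-based expectations, with fish-eaters on the high side. Carry through the constants' uncertainties, ±1.7‰ and ±2.2‰ respectively, which give a standard deviation of around 1.5 levels.

Use your identification records to choose known fish-eaters and frequent mammal-eaters for the test. It is needed because labs do not all get the same outcome, and the formula can misorder species, as well as diet groups when teeth are used.

Trophic position alone won't pick out occasional seal-eaters, and neither will threonine. For that, first try clustering multi-amino-acid profiles and compare the clusters with feeding records.

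Keep comparisons to this population's skin. Report proline positions if level and order both agree, report rankings if only order agrees, and set the formula aside if the order is wrong.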